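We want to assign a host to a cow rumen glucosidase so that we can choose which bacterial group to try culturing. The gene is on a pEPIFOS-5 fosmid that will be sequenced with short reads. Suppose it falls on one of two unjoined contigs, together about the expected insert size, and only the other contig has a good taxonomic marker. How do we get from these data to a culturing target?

Most people would transfer the marker's taxonomy to the glucosidase. That requires one clone to mean one DNA fragment. Yet rumen pEPIFOS-5 clones can be circles running insert, backbone, second insert, backbone. Subtract the vector and two pieces remain, which can total just over 30 kb, like one interrupted insert. The distinguishing information is therefore what lies between the contigs, and reading across a backbone takes long reads. Obtain them and assemble the circle with vector included. Transfer the taxonomy if the contigs join without vector, and otherwise classify the glucosidase contig alone.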